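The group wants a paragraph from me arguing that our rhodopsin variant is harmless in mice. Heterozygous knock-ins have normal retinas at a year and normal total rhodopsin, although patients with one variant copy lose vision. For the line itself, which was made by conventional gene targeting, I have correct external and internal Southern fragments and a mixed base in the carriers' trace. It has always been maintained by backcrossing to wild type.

My argument would assume that these mice match the patients, with one normal copy and one variant. Nothing here establishes that. Targeting can duplicate a stretch longer than the Southern fragments, preserving a normal copy alongside the mutant, and backcrossing always supplies a chromosome that masks it. Extra normal protein might then soften the phenotype. A total rhodopsin measurement cannot tell the two forms apart.

So I need a genomic count first. I will use quantitative PCR close to the variant and calculate 2 × (carrier target/reference) ÷ (wild-type target/reference). I can also quantify the existing blots against a loading control. Two copies and a half-strength normal band would support the intended genotype, letting me report no detected retinal phenotype in heterozygotes at a year.

Three copies and a full-strength band would mean we have not tested the patients' genotype. I would then map the allele by genome sequencing and measure normal and variant protein in homozygous retina, using mass spectrometry with labelled peptides. The paragraph waits for the count.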